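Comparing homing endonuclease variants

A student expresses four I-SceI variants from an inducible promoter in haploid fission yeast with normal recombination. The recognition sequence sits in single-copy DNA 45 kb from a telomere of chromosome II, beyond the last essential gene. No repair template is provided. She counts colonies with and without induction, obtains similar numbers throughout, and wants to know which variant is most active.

These counts cannot rank the variants, because nearly every cut cell may survive. The tip is expendable, and degradation can travel some 20 kb inward to a repeat that acquires a new end by recombination. Unique sequence at the cut does not prevent this, and healing removes the target.

She should move the site to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. After confirming lethality there, she divides induced by uninduced counts and normalizes to a no-site control. The lowest survival marks the most active variant.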